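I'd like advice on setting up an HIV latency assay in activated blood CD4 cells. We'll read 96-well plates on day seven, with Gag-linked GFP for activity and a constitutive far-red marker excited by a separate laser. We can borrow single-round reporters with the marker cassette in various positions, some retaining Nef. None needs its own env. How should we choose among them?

People often worry first about colour spillover, but your well-separated fluorophores make that minor.

The harder choice is which part of a compact system to give up for the marker. A part that looks spare may support a second process, and damage to that process gets folded into whatever you meant to measure. For example, shortening a protein's docking motif for the adaptor 14-3-3 also reduces the phosphorylation needed for docking, so cell assays overstate the loss of affinity.

For you, env looks spare, and using it preserves Nef. However, much of it lies between the tat/rev coding exons. A constitutive promoter cassette there can deplete Tat and Rev, suppressing transcription and export of your GFP message. You would count those cells as latent when the reporter had silenced itself.

Borrow one with the cassette downstream of the second exons, near the env/nef junction, and a separate internal env deletion. That is worth losing Nef for. The placement effect isn't seen everywhere, and downstream insertion isn't neutral either, so transfect your candidate alongside its parent. Measure spliced tat/rev by RT-qPCR relative to gag, then tat and rev individually. Higher inocula give lower latent fractions, so run a dose range, divide double-positive cells by all far-red cells, and compare candidates at matched total infection.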